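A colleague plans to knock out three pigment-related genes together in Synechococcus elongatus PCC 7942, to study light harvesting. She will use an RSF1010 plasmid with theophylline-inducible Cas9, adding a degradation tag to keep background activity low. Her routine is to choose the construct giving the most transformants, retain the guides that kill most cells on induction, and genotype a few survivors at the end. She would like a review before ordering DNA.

Colony counts record who survived, and a Cas9 construct can give excellent transformation while editing poorly. In Synechocystis PCC 6803, Cas9 with a degradation tag manages easy edits but rarely changes any site when three are targeted at once. The likely cause is too little enzyme after induction to edit every chromosome copy. Choosing by transformant number could therefore favor a construct too weak for her job.

Killing is also an unreliable score. Induction usually kills most Synechocystis cells, but at nblA editing starts without inducer, and most cells survive and are fully edited. Her rule would throw that guide away.

Performance in other hosts isn't established, so she should treat the Synechocystis procedure as a starting point and check each stage in her own organism.

1. Leave the tag off Cas9. Express it from Ptrc with the entire leader, comprising the 5′ untranslated region and constant region, and riboswitch B. This is the most important change.
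2. Carry the repair templates and weakly expressed guides on that plasmid. If she wants to remove it later, include LVA-tagged MazF under PnrsB.
3. Select transformants in the absence of theophylline, then transfer fresh colonies directly to 0.25 mM theophylline plates.
4. At 10–14 days, test unbleached, green colonies by PCR for loss of the wild-type allele at each target.
5. For any guide that kills poorly, compare genotypes with and without inducer before rejecting it.
6. To try curing, plate edited clones on 10 μM nickel without the selecting antibiotic, and verify plasmid loss by PCR.

Complete triple edits are few with this design even in Synechocystis, and remain so after a second induction, so genotyping deserves a central place in her schedule. I recommend that she order the untagged construct and rank her results by alleles lost.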